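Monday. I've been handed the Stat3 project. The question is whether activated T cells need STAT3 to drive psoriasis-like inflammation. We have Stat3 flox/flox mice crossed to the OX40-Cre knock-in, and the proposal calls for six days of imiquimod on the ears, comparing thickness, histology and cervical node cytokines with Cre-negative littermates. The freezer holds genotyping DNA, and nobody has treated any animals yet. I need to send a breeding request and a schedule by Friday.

First I need to ask where else this Cre acts. It recombines across much of the healthy epidermis and hair follicles, so I must assume these mice lose Stat3 in keratinocytes too. Thinner ears could come entirely from the epidermis, and node cytokines could simply follow the skin. Littermates won't tell me which.

I'll request crosses with one Cre copy from the mother, because fathers often transmit recombined alleles, and add a Rosa26 reporter. I'll section ears from untreated Cre-positive mice. Staining for OX40 won't do, as recombined skin can be negative. Then I'll measure Stat3 deletion in sorted keratinocytes and T cells. That matters because the evidence covers just reporter imaging and one floxed gene, and alleles vary in sensitivity. If Stat3 is untouched in keratinocytes, the original proposal may stand.

Otherwise, the colony supplies donors, and this sets my schedule. Irradiated CD45.1 hosts without Cre will receive either Cre-positive Stat3 flox/flox marrow or Cre-positive Stat3 wild-type marrow. I'll wait eight to twelve weeks and confirm chimerism before applying imiquimod.

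Surviving host T cells might sustain the inflammation and hide an effect, in which case I'll need Rag-deficient hosts. To rule out other marrow-derived cells, I'll transfer purified T cells, using large numbers to limit activation driven by lymphopenia.

I also want the reverse arm, with wild-type marrow going into mutant and control hosts. If protection follows the donor, that supports a T cell role. If it follows the host, I should suspect the epidermis. Both could contribute.

Finally, I'll warn whoever runs the ear DNA to expect a strong deleted band from keratinocytes, a floxed band from dermis and cartilage, and no wild-type band. That is a prediction, so we'll test sorted B cells and Cre-negative littermates for inherited deletion before discarding anyone.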